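# Check for masked-out cortex in simultaneous EEG-fMRI

In human fMRI recorded with EEG, a patch of cortex can appear so dark that SPM discards it as non-brain. This is bench experience, and an affected setup can show the patch in most participants. Discarded cortex is never tested, so it looks inactive and can make bilateral activity seem one-sided. Your best bet is to check coverage first and rescale the images if cortex with usable signal is missing.

By default, SPM keeps only voxels exceeding 80% of the global mean intensity in every volume. The group analysis keeps only voxels present in everyone, so one participant can remove a region. Relaxing the statistical threshold cannot bring it back.

The EEG cables are one possible cause of the darkening, but the cap or uneven coil sensitivity could also be responsible. The advice holds whichever it is.

Anyone interpreting absent or one-sided activation should overlay the group and first-level masks on the anatomy and calculate how much of each region of interest is included. Then inspect each participant's mean functional image for dark patches matching the holes.

Rescaling is a workable remedy, though not shown to be better than changing the mask. Use spatially normalised, smoothed images.

1. Take each participant's smoothed mean functional image, M.
2. Average these across participants to obtain a grand mean, G.
3. Calculate each participant's voxelwise correction map, C = G / M, guarding against near-zero denominators.
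4. Multiply every smoothed volume from that participant by C.
5. Refit the first-level and group models, and confirm that the new masks cover the region.

Rescaling only brings participants to the group average, so darkening shared by everyone persists. If holes remain, first try lowering the intensity threshold and supplying an explicit brain mask, which may admit noisy voxels. Report regions without usable signal as not assessable.

Rescaling also multiplies signal and noise equally, so compare temporal signal-to-noise ratio between hemispheres before testing lateralisation. Regress participants' activation or connectivity estimates on their regional attenuation, 1 − M / G. A relationship suggests a lingering artefact, while finding none in a small sample is only modest reassurance.

The problem is known over left parietal cortex with a Philips Intera 3T scanner, 32-channel BrainAmp EEG and SPM8. With other equipment, cable routes or software, check coverage across the whole brain before relying on the default mask. The usual analysis remains right where coverage and intensity are intact.

By default, inspect masks and mean images before reading the activation map, rescale to recover excluded cortex, and interpret only regions that were actually tested.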